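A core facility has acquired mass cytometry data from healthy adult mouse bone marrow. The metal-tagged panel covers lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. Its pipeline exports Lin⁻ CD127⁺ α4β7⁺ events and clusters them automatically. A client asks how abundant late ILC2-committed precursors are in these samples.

A quick report from this pipeline would make late precursors look much rarer than they are.

**Question 1. Why would clustering miss them?**

Most are discarded before clustering begins. Surface α4β7 decreases when IL17RB emerges and stays low while PD-1 disappears. This is a property of the cells, so it applies whether antibodies carry metals or fluorochromes.

**Question 2. Which events should the analyst count?**

The analyst should export live Lin⁻ CD127⁺ CD135⁻ singlets across the full α4β7 range, then count those that are ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺. IL18Rα belongs in the definition because cells lose it only after acquiring ST2. CD25 cannot stand in for ST2, since roughly one ILC2 in twenty lacks it.

**Question 3. How can the count be checked, and what remains uncertain?**

An overlay should show less α4β7 on these cells than on PD-1⁺ IL17RB⁻ progenitors. Reapplying the original filter will reveal its cost, which has no well-established value. The count describes a phenotype, and proving commitment would require clonal assays on separately sorted living cells.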